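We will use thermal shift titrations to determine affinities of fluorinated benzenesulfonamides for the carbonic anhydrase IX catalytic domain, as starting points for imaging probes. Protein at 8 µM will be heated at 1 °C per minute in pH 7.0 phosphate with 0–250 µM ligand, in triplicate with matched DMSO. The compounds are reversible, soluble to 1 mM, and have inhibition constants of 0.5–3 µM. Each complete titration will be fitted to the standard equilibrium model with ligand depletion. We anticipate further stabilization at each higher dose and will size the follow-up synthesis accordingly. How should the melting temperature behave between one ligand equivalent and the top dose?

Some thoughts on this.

A plateau might seem natural once ligand exceeds protein and the active sites are mostly occupied. Melting, however, reflects the balance between folded and unfolded protein. If only the folded state binds, each increase in free ligand makes unfolding less favorable, even at nearly full occupancy. The stabilizing free energy grows with the logarithm of one plus the free ligand concentration divided by the dissociation constant.

A true plateau could arise if free ligand stopped increasing, but 250 µM is well below the solubility limit. Covalent attachment or very slow dissociation could also make the complex melt as a separate species at a nearly fixed temperature. These compounds are reversible and micromolar, however, so ordinary sulfonamide association rates imply exchange within seconds or less near the melt, which is fast relative to heating at 1 °C per minute. Their affinities also make the split transitions typical of very tight binders unlikely above one equivalent.

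Depletion matters near 8 µM ligand, but the model includes it, and matched DMSO removes a solvent trend. Nothing stated suggests appreciable binding to the unfolded protein.

The melting temperature should therefore very likely keep rising from one equivalent to 250 µM, becoming approximately linear against log concentration. For an illustrative unfolding enthalpy of 500 kJ per mol and a melt near 60 °C, the upper range would gain about 1.3 °C per doubling, with several degrees gained overall. The curve will appear to flatten on a linear concentration axis without reaching a ceiling. The titrations and follow-up synthesis can go ahead as planned.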